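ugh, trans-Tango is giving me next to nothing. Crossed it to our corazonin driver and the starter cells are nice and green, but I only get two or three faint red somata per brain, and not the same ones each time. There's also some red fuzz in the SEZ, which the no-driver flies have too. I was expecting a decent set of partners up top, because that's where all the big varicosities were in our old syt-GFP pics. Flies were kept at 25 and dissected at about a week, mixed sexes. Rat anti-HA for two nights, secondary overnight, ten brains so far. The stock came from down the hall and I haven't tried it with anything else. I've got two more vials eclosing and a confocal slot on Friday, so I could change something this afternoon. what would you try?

I'd move the new flies to 18°C this afternoon and age them for about three weeks. trans-Tango signal builds with age and is much better in the cold, so a week at 25 is the likeliest problem. Set up a fresh cross at 18 too, since rearing them there throughout works best. Keep the sexes separate and favor males, as the usual reporter is on the X and tends to be stronger in them. That requires trans-Tango mothers.

Also cross the stock today to a proven driver, such as Orco-GAL4, which should label projection neurons. The SEZ fuzz is familiar background and suggests that your HA stain works, but neither it nor the GFP proves that the ligand does. If Orco fails too, get a fresh stock.

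If Orco works and the aged corazonin flies stay blank, suspect the biology. In peptidergic cells, syt-GFP may mostly follow dense-core vesicles, so those big varicosities could mainly release peptide, while branches with little syt-GFP could still make conventional synapses. Brp-short in the corazonin cells and a look at their FlyWire outputs across the whole arbor would tell you how many partners to expect, and where. If there are few, a CrzR knock-in driver is a better route to the targets.

Friday is too soon for the cold to help much, so use it for your oldest remaining males alongside matched no-driver controls. Age some controls at 18 as well, because background also rises.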